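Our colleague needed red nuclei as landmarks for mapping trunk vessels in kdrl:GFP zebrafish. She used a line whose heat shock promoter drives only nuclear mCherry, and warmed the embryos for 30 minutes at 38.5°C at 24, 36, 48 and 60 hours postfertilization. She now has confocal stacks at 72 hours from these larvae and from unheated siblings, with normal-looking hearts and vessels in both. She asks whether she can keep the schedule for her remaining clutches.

The schedule is reasonable, and she can keep it. Repeated heat shocks become a problem when they drive a specification factor that the embryo normally uses only briefly. Ubiquitous Etv2 behaves that way. One induction turns on kdrl:GFP in fast muscle, whereas four at half-day intervals leave virtually no ectopic signal and weaken the reporter in native vessels. With such a factor she would need to compare pulse numbers. In human cultures, which can convert under sustained ETV2, she would also test continuous induction with and without withdrawal.

Her construct, however, makes only a fluorescent label. Nuclear mCherry specifies no cell fate, so each shock simply replenishes protein that is degraded or diluted by growth. Four shocks of this strength are ordinarily well tolerated, which agrees with the appearance of her larvae.

She should go on mapping the vessels against the red nuclei, hold the microscope settings constant, and retain unheated siblings as her routine check on heating. There is no reason to cut back to one shock.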